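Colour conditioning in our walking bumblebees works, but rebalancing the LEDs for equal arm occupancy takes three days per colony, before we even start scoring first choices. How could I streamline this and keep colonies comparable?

I would balance the LEDs once, fix those settings for every colony, and measure each colony's remaining bias. Retuning gives each colony different stimuli. Balance on first choices, since that is what you score. If one colour holds bees longer, matching occupancy can mean dimming it until fewer enter it first.

Start with the median settings from your previous colonies. Your pair may be fine, but check first entries in your old calibration runs, and if they consistently favour one colour, rebalance once as described below. Measure each colour's output at the decision point after warm-up, then check it with a photodiode before each new colony, adjusting only for lamp drift.

Give each bee one or two unrewarded choices before training, aiming for 20 to 30 bees per colony. That reveals large biases, though it won't resolve 60:40. Train half the bees to each colour, with sides counterbalanced, so that learning appears as a shift towards the rewarded colour in both groups. Analyse first choices with a binomial mixed model, including test stage, rewarded colour and their interaction, with bee and colony as random effects. With fewer than about five colonies, make colony a fixed effect.

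If a colony chooses one colour more than about 80% of the time, there is little room to show learning towards it. In that case, or if your design requires a neutral baseline, hold one LED constant and test the other at a quarter, one and four times its usual intensity, interleaved in one session. Interpolate the 50% point for first choices against log intensity, then confirm it with fresh bees.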